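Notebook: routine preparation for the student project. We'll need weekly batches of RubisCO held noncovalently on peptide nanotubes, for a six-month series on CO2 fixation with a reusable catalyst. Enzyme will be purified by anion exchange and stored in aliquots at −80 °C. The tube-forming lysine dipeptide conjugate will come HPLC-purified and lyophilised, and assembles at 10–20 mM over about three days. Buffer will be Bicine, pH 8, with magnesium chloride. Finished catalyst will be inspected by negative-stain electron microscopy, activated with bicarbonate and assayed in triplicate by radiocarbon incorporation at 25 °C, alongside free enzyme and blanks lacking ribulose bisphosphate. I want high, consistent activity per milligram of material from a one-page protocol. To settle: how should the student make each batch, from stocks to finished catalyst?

Radiocarbon incorporation counts carbon fixed by any active RubisCO in the vial, whether or not it is attached to a tube. A mixture with no binding at all could therefore match free enzyme, give clean blanks and show convincing tubes by microscopy, yet lose its activity on first reuse. The preparation must separate bound enzyme from free enzyme.

Order of addition also matters. Assembling tubes around the enzyme would expose it for three days to concentrated, cationic, amphiphilic peptide, risking inactivation and disturbed assembly. Forming tubes first avoids that, but an aged stock can still contain unassembled conjugate. This would be nearly invisible by microscopy and could coat the enzyme, compete with tubes for it or precipitate it. Simple dilution would carry that material forward in variable amounts.

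The other choices raise little concern. Frozen aliquots limit enzyme drift, and Bicine at pH 8 with magnesium and bicarbonate supports activation. HPLC purification makes synthetic contaminants an unlikely problem, although it says nothing about completeness of assembly.

Each week, the student should dissolve the conjugate in buffer at one fixed concentration within the stated range, adjust to pH 8 and allow three days for assembly without enzyme. The first precaution is to pellet the tubes, discard the supernatant and resuspend them in fresh buffer. Freshly thawed RubisCO is then added at a fixed ratio and mixed gently in the cold, with one part enzyme to ten parts tubes by mass and one hour as rough starting points. The second precaution is to pellet and wash the loaded tubes, using a spin that leaves enzyme alone in solution, until the wash has negligible activity. The resuspended catalyst is then inspected, activated and assayed as planned, per milligram of recovered material. This sequence very probably removes the risk of counting free enzyme as catalyst, while the gain from removing unassembled peptide is plausible but less certain.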